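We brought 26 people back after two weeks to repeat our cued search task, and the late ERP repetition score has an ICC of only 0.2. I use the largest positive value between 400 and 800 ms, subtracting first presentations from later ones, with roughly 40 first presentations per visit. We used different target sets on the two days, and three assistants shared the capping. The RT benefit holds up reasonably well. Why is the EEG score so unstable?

The likeliest reason is that you're subtracting two noisy peak measurements. Subtraction removes much of what is stable about each person while keeping the error from both. I'd work through the causes in this order:

1. Peak scoring is amplifying noise. The maximum in a 400 ms window partly reflects the luckiest blip, and is inflated more in whichever average has fewer trials. Rescore using mean amplitude from 400 to 800 ms over a small centroparietal cluster. If your cues are object photographs, check the waveform and scalp map first, since the late wave may be a frontocentral negativity with no real positive peak. In that case, use signed mean voltage at Cz from 475 to 700 ms, after the N400, and read a rise as a shrinking negativity.

2. There are too few trials for a difference score. Forty can give a decent ERP but a poor estimate of a small change. Pool the later presentations now, and aim for 80 to 100 first presentations next time by using shorter runs with more targets.

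3. People may hardly differ in the effect. ICC depends on differences between people, so it can be low despite a solid group effect. If the score's spread across people barely exceeds its standardised measurement error, there is little individual signal to recover.

4. The visits weren't equivalent. Target sets may differ in memorability, and practice may change strategy. A consistency ICC well above the absolute agreement ICC indicates an overall shift. Match and counterbalance the sets next time.

5. Capping varied. This is my last suspect, but compare noise and rejection rates by assistant, and standardise cap measurements.

The quickest test is to rescore, then calculate split-half reliability within each visit, using many random splits and the Spearman-Brown correction. Poor reliability within a visit points to trial numbers or limited individual variation. Good reliability within visits but poor agreement between them points to targets, capping or day-to-day state. Look at the scatterplot too, since with 26 people your ICC has a confidence interval of roughly -0.2 to 0.55, and two outliers could matter.

If it stays low, keep the ERP for group comparisons, ideally in a trial-level mixed model, and use the RT benefit for individual differences.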